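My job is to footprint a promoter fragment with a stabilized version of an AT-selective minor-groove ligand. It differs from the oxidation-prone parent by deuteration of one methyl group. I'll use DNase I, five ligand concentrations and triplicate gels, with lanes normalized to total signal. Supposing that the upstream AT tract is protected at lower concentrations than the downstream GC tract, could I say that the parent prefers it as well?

Uneven loading is the obvious objection, but normalization handles that.

I am also reading a parent's preference from an altered compound. That goes wrong when stabilization removes a group that both attracts the molecule to its usual site and keeps it from others, because the order can then flip. It probably explains why a colibactin analog lacking the charged centre favours GC-centred sites and barely crosslinks the native AT-rich one.

But this needs a contact to be lost, and mine are all present. Deuterium in a methyl group can slow oxidation while leaving shape, charge and hydrogen bonding essentially unchanged. Both the attraction and the exclusion remain. I'll run the titration as planned and, if the upstream tract is clearly protected first, report it as the parent's preferred site too.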